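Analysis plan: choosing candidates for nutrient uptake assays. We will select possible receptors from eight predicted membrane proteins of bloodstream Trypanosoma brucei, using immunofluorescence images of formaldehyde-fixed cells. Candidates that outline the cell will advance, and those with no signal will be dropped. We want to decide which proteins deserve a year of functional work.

The shortlist will use only cells chilled in five volumes of ice-cold buffer, pelleted at 4°C, resuspended cold and fixed for 10 minutes at 0°C in 3% paraformaldehyde. Direct 37°C fixation could eliminate good candidates, because some proteins beneath the variant surface glycoprotein coat then fail to stain, even with Triton, while coat and tubulin controls pass.

Every batch will therefore include the shielded protein ISG-70 as its positive control, and surface assignments will require non-penetrating labelling. Any candidate negative only on warm-fixed slides will remain eligible and be restained cold.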